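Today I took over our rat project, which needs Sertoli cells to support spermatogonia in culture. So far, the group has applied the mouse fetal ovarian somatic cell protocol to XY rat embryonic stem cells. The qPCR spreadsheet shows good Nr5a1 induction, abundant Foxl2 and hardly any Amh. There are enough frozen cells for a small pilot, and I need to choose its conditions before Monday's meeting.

I should add 20 μM IWR1 on day 4, keep BMP4 at 20 ng/mL and FGF9 at 2 ng/mL, and use 10% KnockOut Serum Replacement. In mouse cultures, a Y chromosome doesn't overcome this protocol's ovarian bias, but WNT inhibition alone gives functional Sertoli-like cells by about day 8. That happens with BMP4 present, so its pro-ovarian role in embryos doesn't justify dropping it. Rat cells are an extrapolation. I'll include 20 μM in any titration, sample on day 8 and later, and look for more Amh and less Foxl2 than without inhibitor.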